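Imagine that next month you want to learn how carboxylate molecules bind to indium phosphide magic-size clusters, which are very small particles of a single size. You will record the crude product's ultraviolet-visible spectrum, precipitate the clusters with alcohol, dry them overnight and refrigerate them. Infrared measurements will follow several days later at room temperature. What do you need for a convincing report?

You need evidence that the powder still contains what you made, and your first spectrum comes too early to supply it.

Consider oleate-coated cadmium sulfide clusters. Purifying those with isopropanol and toluene sometimes produces ordinary quantum dots. They also change structure with temperature alone. In toluene, their 311 nm peak moves to 322 nm at about 45 °C and returns at 15 °C, and even their powders can switch. Different labs get different results, and we can't assume indium phosphide follows suit. But if it does, your infrared bands will blend several kinds of surface.

So redisperse a pinch of freshly dried powder, take its spectrum immediately, and lay it over the crude spectrum. Do that again after refrigeration and after the infrared measurement. Look at peak position, peak width and any new absorption at longer wavelengths.

If that new absorption appears, first try quick vacuum drying, then measure again. If the sharp peak moves, try a shorter wait or another temperature. Report infrared data only from powder whose spectrum survived every stage.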